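When does a passenger change the journey? A kinesin motor trailing a long piece of DNA can show longer runs along a microtubule than it does alone. The DNA probably keeps a detached motor nearby long enough to rebind, so that separate runs look like one.

In yeast, a short foreign tail can enable an overproduced protein to rescue a defect that the normal protein cannot. The mechanism is unknown, and a detection tag can have the same effect. In both cases, an accessory contributes to behaviour credited to its carrier.

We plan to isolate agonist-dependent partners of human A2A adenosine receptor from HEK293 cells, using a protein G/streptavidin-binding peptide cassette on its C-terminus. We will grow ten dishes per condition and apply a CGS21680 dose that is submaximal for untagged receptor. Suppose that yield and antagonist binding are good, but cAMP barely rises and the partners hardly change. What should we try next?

Again the molecule being observed has an appendage, and appendages can reshape interactions without reducing abundance. The cassette matches the DNA and the foreign tail, although those add activity and this one subtracts it, probably by hampering Gs coupling. We could wrongly decide that activation leaves the receptor's partners unchanged.

More dishes will not help, and more agonist would only conceal the defect. Despite A2A's long tail, this C-terminal cassette lowers potency about 20-fold with antagonist affinity intact. Relocate it to the N-terminus, whose shortness and lack of a signal peptide do not prevent normal signalling, and restore the native stop codon. Repeat the purification once full cAMP curves from about three clones match those of untagged cells at similar expression.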